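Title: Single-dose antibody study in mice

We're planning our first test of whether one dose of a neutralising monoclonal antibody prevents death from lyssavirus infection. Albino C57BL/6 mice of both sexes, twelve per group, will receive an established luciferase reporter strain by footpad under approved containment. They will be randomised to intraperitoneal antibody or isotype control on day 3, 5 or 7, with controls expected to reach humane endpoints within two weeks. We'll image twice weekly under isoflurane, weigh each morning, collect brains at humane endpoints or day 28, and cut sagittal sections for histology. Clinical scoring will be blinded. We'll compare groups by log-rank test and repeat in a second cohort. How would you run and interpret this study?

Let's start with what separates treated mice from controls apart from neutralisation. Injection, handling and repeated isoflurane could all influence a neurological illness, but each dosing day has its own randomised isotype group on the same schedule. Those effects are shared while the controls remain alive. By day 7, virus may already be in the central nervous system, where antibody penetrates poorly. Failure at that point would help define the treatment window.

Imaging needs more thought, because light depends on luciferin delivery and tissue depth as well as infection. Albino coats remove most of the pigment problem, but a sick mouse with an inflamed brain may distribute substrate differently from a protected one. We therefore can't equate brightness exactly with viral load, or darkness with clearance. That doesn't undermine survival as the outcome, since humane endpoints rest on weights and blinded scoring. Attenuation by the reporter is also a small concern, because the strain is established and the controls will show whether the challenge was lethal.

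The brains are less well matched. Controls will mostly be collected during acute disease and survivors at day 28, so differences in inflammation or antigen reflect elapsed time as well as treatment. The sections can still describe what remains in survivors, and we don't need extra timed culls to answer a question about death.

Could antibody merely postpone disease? The controls' two-week course tells us how fast unchecked virus kills, but says little about virus held back by treatment. With an IgG half-life of roughly one to two weeks, about a tenth to a third of the dose could remain at day 28. Virus persisting in neurons below the imaging limit could spread as that declines, unless host immunity has taken over. A mouse with steady weight and a dark scan might therefore die weeks later. Collecting its brain would record it as protected, and the second cohort would repeat the error.

I would make one change: with approval, follow survivors for about four months, continuing weights, blinded scoring and periodic imaging, and collect brains then or at humane endpoints. Compare each antibody group with its same-day control, treating day 28 as interim. Results vary between laboratories, so we need to check in this model whether early survival lasts before saying the dose prevents death.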